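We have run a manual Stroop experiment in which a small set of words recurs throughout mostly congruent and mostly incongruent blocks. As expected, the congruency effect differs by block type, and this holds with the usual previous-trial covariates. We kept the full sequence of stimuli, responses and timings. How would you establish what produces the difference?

First test whether people are reusing the response from each word's last presentation. That often lies several trials back, where your covariates cannot see it, and it especially favours congruent trials in mostly congruent blocks.

1. Before cleaning, identify that presentation within person and block, regardless of colour.
2. Assign `match` +0.5 if its response is the one now required, and −0.5 otherwise.
3. Remove first presentations and trials with errors now, one trial back or at that presentation.
4. If block position moderates the effect and order was counterbalanced, analyse opening blocks separately.
5. On identical trials, compare the multilevel congruency-by-block estimate and confidence interval after separately adding the congruency sequence term, `match`, and current by last-presentation congruency.
6. Fit the latter two together, then omit each and compare fit, remembering that they overlap.

Response match can absorb the entire interaction, in which case neither sustained control nor cumulative learning is needed to explain it. Any residue could reflect either. Findings differ between laboratories, so let your own comparison decide.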